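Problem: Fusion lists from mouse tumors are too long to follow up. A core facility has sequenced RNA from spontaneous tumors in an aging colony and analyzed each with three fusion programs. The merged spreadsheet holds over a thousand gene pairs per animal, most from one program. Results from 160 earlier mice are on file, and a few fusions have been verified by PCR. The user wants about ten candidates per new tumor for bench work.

A quick list made by deleting everything common in the old spreadsheets could omit the tumor's real driver. If the prolific program often reports that pair falsely, it looks like background even when all three programs support it in the new animal.

To fix this, return to the separate outputs, standardize gene symbols and give each program its own column. In both old and new tumors, keep pairs supported by at least two programs. Only then count recurrence, dividing the earlier mice with such support by 160. Remove pairs above 10%, provided no true driver is likely to be nearly that common in the colony.

Calculate each program's rate too. If just one is high, disregard its vote and examine the other evidence. If two noisy programs are high, suspect a shared error. Next remove likely read-throughs, starting with same-strand neighbors within 200 kb, and require four reads from one program. Retain known oncogenic pairs with two votes regardless, and inspect those with one.

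These settings are not established for mice. Run the verified tumors, each left out of the history, with the known-pair exception switched off, and note which filter removes any of them.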